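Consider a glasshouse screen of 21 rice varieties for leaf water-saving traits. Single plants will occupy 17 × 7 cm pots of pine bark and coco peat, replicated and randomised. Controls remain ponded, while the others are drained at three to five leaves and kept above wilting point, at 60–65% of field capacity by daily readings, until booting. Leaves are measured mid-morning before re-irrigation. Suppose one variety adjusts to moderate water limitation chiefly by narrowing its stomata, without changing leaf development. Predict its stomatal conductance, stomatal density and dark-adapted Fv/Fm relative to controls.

Let's imagine our prediction fails while the ponded controls look perfect. What could they have missed? They never experience the dry spell between waterings, and a rice plant nearing booting can draw down a small pot of bark and coco peat quickly. We might then be measuring injury. But to lower dark-adapted Fv/Fm, we would need stress severe enough to cause lasting damage to photosystem II, usually well beyond stomatal closure and accompanied by leaf rolling or scorching. With daily readings holding pots at 60–65% of field capacity and above wilting, that is unlikely.

We might also wonder whether reduced leaf expansion packs the stomata closer together. That can happen under drought, but it is a developmental change, which we have supposed this variety does not make. Narrowing a pore changes neither the number of stomata nor their spacing.

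So we predict lower stomatal conductance than in the ponded controls, which should show clearly at mid-morning before re-irrigation. Stomatal density should be essentially unchanged. Dark-adapted Fv/Fm should also be unchanged, at roughly 0.80–0.83, because photorespiration and reversible heat dissipation handle the surplus light, and that dissipation relaxes during dark adaptation.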